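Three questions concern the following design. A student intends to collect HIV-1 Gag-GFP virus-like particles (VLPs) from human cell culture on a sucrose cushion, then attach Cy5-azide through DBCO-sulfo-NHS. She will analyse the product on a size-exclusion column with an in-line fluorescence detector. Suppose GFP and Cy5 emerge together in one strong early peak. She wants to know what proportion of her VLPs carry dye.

**Does the shared peak answer her question?**
No. Similarly sized extracellular vesicles co-purify and elute there too.

**Where does the dye go in such preparations?**
Most goes to the vesicle minority, leaving roughly 95% of VLPs without detectable label.

**What should she do?**
She should label vesicles from mock-transfected cells, matched to her sample's vesicle concentration (total minus green particles), expecting them to explain its signal. She should report the peak's dye as an all-particle average and obtain her proportion by counting Cy5-bearing green particles in two-colour super-resolution images.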